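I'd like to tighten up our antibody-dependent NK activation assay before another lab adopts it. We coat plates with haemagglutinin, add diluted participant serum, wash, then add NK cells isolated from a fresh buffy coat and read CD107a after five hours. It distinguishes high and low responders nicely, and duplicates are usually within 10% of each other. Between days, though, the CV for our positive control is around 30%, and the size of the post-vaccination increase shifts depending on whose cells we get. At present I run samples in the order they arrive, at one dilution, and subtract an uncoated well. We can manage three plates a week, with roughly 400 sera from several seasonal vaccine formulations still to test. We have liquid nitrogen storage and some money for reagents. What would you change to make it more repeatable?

The biggest gain will come from replacing fresh buffy coats with one frozen bank of NK cells, since donors differ in CD16 genotype, expression and NK subset composition. Screen four or five donors against negative, low and high sera, choose one with low background and a wide range after thawing, and bank a leukapheresis in single-use vials. At 50,000 cells per well, you need about 5 million per plate, so freeze 350 to 400 million to cover losses, repeats and the other lab. Standardise an overnight rest and check CD16 recovery.

If you can't get that many, use a fixed pool of donors, frozen separately and combined just before plating. CD16-transduced NK-92 cells are better for an indefinite supply, but need validating against your primary cells.

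Next, put a standard curve on every plate, using seven threefold dilutions of pooled high-responder serum in duplicate, and report samples in units relative to it. Add independent high and low controls, negative serum and a no-serum well. Keep some uncoated wells, but remember that subtracting them can't correct for differences in cell responsiveness.

Stop running samples in arrival order. Put all of each participant's visits on one plate and balance vaccine formulations across plates and days, or batch effects could look like formulation differences. Test three dilutions, perhaps starting with 1:40, 1:160 and 1:640, because a single one can hide increases at the plateau. In duplicate, that fits about 12 sera per plate and takes roughly 12 weeks. Your duplicates are good enough to consider single wells if you need to go faster.

Reserve one lot each of haemagglutinin, plates and CD107a antibody, and fix the coating, monensin and incubation conditions. Then run 10 to 12 sera on three separate days, aiming for a CV below 20% in calibrated units, and set your plate acceptance limits from those runs. Send that same panel, blinded, to the other lab with the cells and standard. Retest earlier sera in the new format wherever they contribute to your main comparison.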